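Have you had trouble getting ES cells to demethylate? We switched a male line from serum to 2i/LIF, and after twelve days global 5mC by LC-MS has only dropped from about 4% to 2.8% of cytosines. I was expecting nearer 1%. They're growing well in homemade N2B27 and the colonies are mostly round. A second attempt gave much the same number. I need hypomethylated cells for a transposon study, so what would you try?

I'd add vitamin C first. Homemade N2B27 usually has little or none, and it boosts TET activity, making demethylation in 2i faster and deeper. Use 50 to 100 µg/ml L-ascorbic acid 2-phosphate, which is more stable than plain ascorbate, and feed daily. I'd expect a clear further drop within a week.

The next suspect is incomplete MEK inhibition, since demethylation depends on the PD03 dose and colonies can stay round at doses that preserve methylation. Use a fresh stock at a full 1 µM, with 3 µM CHIR. Phospho-ERK should be nearly absent two to four hours after feeding, with Prdm14 up and Dnmt3b and Dnmt3l well down. CHIR can let phospho-ERK return later, though not in all cultures, so compare early and 24-hour samples before blaming the stock. Remove any residual serum or feeders, including serum used to quench trypsin or help attachment, and split every two to three days with Accutase.

Male lines also start more methylated than female ones, and yours may simply need nearer three weeks. I'd split your current cells into existing medium and medium with fresh PD03, each with and without vitamin C, and measure 5mC and 5hmC on days 0, 4 and 8. An early rise in 5hmC shows that the vitamin is working. If all four stall, try commercial N2B27 or another line. The DNMT1 inhibitor GSK-3484862, at about 2 µM for four to six days, is a good fallback for deeper loss.

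For the transposon work, collect RNA throughout, because derepression can be transient as H3K9me3 and H3K27me3 maintain or take over silencing. IAPs retain methylation relatively well, so check your families by bisulphite sequencing. Keep a control without vitamin C too, as it also stimulates histone demethylases.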